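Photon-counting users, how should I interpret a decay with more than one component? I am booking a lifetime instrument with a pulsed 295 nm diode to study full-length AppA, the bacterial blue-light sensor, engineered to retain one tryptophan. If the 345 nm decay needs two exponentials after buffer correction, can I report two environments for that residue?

You could be counting a second emitter as a second environment. AppA's isolated flavin-binding BLUF domain fluoresces substantially at your wavelengths without any tryptophan, which buffer correction cannot fix. For the full-length protein the matter is unsettled, so first measure a tryptophan-free version at identical concentration, pH and settings. If its counts are negligible, fit normally. If appreciable emission outlasts repurification, label your site with 7-azatryptophan and detect at 380 nm, exciting at 310 nm for spectra or 321 nm for lifetimes. Check activity, confirm that unlabelled protein gives no band at either excitation, and fit the label's decay.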